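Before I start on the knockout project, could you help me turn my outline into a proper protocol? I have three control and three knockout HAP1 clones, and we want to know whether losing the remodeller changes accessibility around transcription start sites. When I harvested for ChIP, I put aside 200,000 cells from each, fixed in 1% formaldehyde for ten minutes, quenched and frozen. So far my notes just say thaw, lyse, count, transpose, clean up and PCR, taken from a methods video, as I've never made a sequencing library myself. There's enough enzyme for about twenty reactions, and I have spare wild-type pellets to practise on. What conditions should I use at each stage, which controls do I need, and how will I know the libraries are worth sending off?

Your outline needs one addition, crosslink reversal before cleanup, or the libraries will barely amplify. Practise on wild-type pellets fixed the same way.

1. Thaw on ice. Lyse for three minutes in 50 µl cold buffer (10 mM Tris pH 7.4, 10 mM NaCl, 3 mM MgCl2) with 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin.
2. Add 1 ml buffer with Tween only, spin cold at 500 g for ten minutes and count.
3. Transpose 50,000 nuclei in 50 µl of 1x tagmentation buffer with 2.5 µl Tn5, 0.1% Tween and 0.01% digitonin, at 55°C for 30 minutes without shaking. In fixed nuclei, this can give better TSS signal than the usual 37°C.
4. Bring to 1% SDS, 200 mM NaCl, 10 mM EDTA and 0.2 mg/ml proteinase K. Incubate overnight at 65°C, then column purify.
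5. Start the indexing PCR at 72°C for five minutes to fill gaps, then run 8 to 12 cycles. Clean with 1.2x beads.

Spend six reactions practising: two fixed at each temperature, since HAP1 may respond differently, and two fresh at 37°C as positive controls. Add a water PCR blank. Process all six clones together at one temperature, checking ploidy first because HAP1 readily turns diploid.

Look for a peak near 200 bp, nucleosomal bumps and little primer dimer. Sequence shallowly and choose the temperature by TSS enrichment, also checking reads in peaks and mitochondrial fraction, which 55°C can raise. If control TSS enrichment exceeds roughly 7, go to 50 million pairs each, more if mitochondrial reads are high. If only fresh cells work, regrow the clones.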